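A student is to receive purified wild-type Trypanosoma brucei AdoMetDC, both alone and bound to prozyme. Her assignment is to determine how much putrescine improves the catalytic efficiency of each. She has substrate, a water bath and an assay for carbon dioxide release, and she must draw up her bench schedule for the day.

**When should she add substrate, and why?**

She should add it last, well below Km, after incubating each protein for 2 h at 37°C with and without 4 mM putrescine. Activity with putrescine reportedly reaches its full level after this treatment, whereas basal activity remains the same. Mixing everything together at the outset could therefore make putrescine look less effective than it is.

**If the complex scarcely responds, has the procedure failed?**

No. That is how the wild-type heterodimer behaves even after preincubation. The enzyme alone should be stimulated about 20-fold. That number compares two preincubated samples and does not measure the benefit of the delay.

**What would justify a shorter day?**

She would need to compare four samples of the enzyme alone: briefly warmed or incubated for 2 h, each with and without putrescine. If short assays at the same low substrate concentration showed no extra activity with putrescine after waiting, she could drop the delay. For her first run, she should book the bath for the whole two hours.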